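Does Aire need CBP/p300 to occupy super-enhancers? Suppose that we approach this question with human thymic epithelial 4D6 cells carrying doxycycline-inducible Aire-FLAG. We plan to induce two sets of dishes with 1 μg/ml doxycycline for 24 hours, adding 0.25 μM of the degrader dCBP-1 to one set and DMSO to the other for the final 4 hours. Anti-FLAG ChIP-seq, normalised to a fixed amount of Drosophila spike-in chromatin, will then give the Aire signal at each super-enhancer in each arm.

This comparison assumes that both arms contain the same amount of Aire, which equal doxycycline does not guarantee. Removing a coactivator might be expected to lower expression, yet in 4D6 cells 24 hours of dCBP-1 or the inhibitor A-485 slightly raises inducible Gal4DBD-CTT, a fusion carrying Aire's CBP/p300-binding tail. Aire-FLAG may also rise when dCBP-1 covers the last 4 hours of a 24-hour induction. Extra protein could conceal weaker binding, although that is unproven. The spike-in corrects for recovery and sequencing depth, and leaves differences in protein abundance untouched.

The experiment therefore begins with a measurement of the protein.

1. Grow both arms in triplicate at equal doxycycline, following the exact schedule intended for ChIP.
2. Prepare whole-cell SDS lysates and nuclear fractions, and run a quantitative anti-FLAG immunoblot within the linear range of detection, normalised for loading.
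3. Confirm drug activity in the same samples by checking for loss of CBP/p300.
4. Compare the preparations. A rise in whole-cell lysates indicates more protein, whereas a rise confined to the nuclear fraction points to altered extraction or localisation.
5. If levels match, keep the doses equal. If they really differ, titrate doxycycline in the drug arm until its Aire level matches the vehicle arm. For a rise on this schedule, start at 0.55 μg/ml with dCBP-1 against 1 μg/ml with DMSO, and blot again.
6. Perform ChIP at the confirmed doses, retaining the spike-in.

Under the 0.55 versus 1 μg/ml conditions, Aire signal at super-enhancers falls. It also falls after 4 hours of 3 μM A-485, apparently with no reduction in doxycycline, so the inhibitor provides corroboration and shows that equal doses need not hide a loss.

Unchanged signal is no evidence that CBP/p300 is dispensable when the drug arm's Aire is higher or unmeasured. Fix the doses from the immunoblot, and then compare occupancy.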